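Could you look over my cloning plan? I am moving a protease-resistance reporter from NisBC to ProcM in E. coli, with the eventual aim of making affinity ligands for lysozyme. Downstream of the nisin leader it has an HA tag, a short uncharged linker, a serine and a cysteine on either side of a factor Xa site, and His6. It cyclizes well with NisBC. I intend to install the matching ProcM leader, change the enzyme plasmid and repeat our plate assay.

Exchanging the leader and enzyme while retaining the core is the standard move, and its weakness is that the tags come along as part of the substrate. That matters when highly charged FLAG sits beside the ring, where it can suit NisBC yet prevent cyclization by ProcM. Your reporter carries HA and His6 with an uncharged linker. Those are already the preferred starting tags for ProcM, so go ahead as planned.

1. Clone the unchanged core behind the new leader and coexpress it with ProcM.
2. Prepare a culture lacking the synthetase and an alanine substitution at each ring-forming position to establish background.
3. Split each sample for factor Xa treatment and mock treatment, capture by His6, and detect HA. Percent resistance is 100 times the treated signal divided by the mock signal.
4. Include a threonine version of the serine. Reduced but persistent resistance supports enzymatic closure, since dehydrated threonine cyclizes less readily on its own.

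Once resistance clearly exceeds background, confirm the ring by fragmentation and move on to your ligands.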